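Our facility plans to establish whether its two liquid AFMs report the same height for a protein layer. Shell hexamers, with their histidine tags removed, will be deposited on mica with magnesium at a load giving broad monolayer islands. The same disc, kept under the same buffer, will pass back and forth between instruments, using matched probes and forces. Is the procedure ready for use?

Close adhesion to a hard substrate can reshape a delicate specimen, and it probably suppresses curvature in shell sheets mounted like this. That causes trouble when the resulting contour is taken for the protein's preferred form.

Your sheets may well be flattened, but your question is whether two microscopes agree about one specimen. Whatever the mica does to the layer is present under both, so it cannot account for a difference between them.

I recommend running it as written. On each instrument, measure the step from bare mica to the tops of several islands, and compare the mean heights.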